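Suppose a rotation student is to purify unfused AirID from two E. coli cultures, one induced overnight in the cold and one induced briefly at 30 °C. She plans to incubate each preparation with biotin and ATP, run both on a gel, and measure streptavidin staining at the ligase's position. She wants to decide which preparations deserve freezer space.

**1. What would two empty lanes tell her?**

They would say nothing about activity. Working unfused AirID from E. coli carries no detectable biotin band. It might have no accessible lysines, or might let go of activated biotin too slowly, but neither idea is established.

**2. Which reaction should she run?**

She should offer each preparation a biotin-free AviTag substrate that migrates apart from AirID. A starting mixture is 2 µM enzyme, 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride, held at 37 °C for 30 minutes. These amounts suit radiolabel detection, so a weak or empty blot calls for more ATP. She should probe for biotin and the enzyme's tag, and include a tube without enzyme.

**3. What follows if the substrate is labelled only when enzyme is present?**

That demonstrates catalysis, which ordinary BirA also performs. Proximity labelling needs its own test, using a bait fusion and a known partner. She should freeze every preparation that labels the substrate and proceed to that test.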